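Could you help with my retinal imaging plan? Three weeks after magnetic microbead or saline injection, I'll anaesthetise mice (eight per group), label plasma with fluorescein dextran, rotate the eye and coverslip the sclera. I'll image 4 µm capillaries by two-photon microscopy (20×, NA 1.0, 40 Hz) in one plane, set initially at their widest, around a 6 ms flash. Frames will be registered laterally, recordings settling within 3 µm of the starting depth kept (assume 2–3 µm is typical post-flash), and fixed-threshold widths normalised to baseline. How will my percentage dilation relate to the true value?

A single-plane width depends on where the plane cuts the vessel, and lateral registration cannot correct a change in depth. Your capillaries have a radius of only 2 µm, so a typical 2–3 µm shift moves the focus from the centre to the edge of the lumen or beyond it.

The vessel will remain visible because the focal spot is elongated, roughly 2–4 µm axially and possibly more through sclera. However, much less of that spot will lie in labelled plasma, so the profile will dim and less of it will exceed your fixed threshold.

Could this movement masquerade as dilation? That would require the vessel to move into better focus. You start at its widest plane, so movement in either direction makes it look narrower. A real dilation of, say, 5–10% adds only 0.2–0.4 µm, whereas this much defocus could plausibly remove a micrometre or more. Baseline normalisation won't help because the shift follows the flash, and averaging preserves an error that always has the same sign. Nor can you count on it cancelling between groups, since pressure may alter both vessel calibre and eye movement.

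To recover the diameter, use rapid small z-stacks or online axial correction, and measure the width at half maximum in the central plane. As planned, your percentage dilation will substantially underestimate the true value, and real dilation may even appear as constriction.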